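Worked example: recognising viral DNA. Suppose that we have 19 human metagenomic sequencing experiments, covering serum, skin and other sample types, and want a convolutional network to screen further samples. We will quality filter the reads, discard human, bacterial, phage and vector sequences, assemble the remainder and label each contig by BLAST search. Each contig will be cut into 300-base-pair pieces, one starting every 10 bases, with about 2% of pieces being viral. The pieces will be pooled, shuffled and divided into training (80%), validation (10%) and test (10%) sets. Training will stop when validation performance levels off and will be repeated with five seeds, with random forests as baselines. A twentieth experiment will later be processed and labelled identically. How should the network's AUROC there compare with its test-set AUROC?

The AUROC on the twentieth experiment will very probably be lower, perhaps by a wide margin, because the test score is inflated.

The main cause is the way the pieces were cut. Neighbouring pieces share 290 of their 300 bases, and shuffling gives each neighbour an 80% chance of entering the training set. Almost every test piece therefore has a near copy in training, and the network can score well by remembering contigs.

Could having the same experiments in both sets matter too? It could, since they bring the same viral strains and preparation biases, and this pushes the score in the same direction. The twentieth experiment may contain some familiar viruses, but it will lack that almost guaranteed overlap.

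Early stopping will not protect us, because the validation set leaks in the same way. All five seeds and the random forests share the flaw. To estimate performance on new samples, assign whole experiments to training, validation or testing before cutting the contigs, and rotate which ones are withheld.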